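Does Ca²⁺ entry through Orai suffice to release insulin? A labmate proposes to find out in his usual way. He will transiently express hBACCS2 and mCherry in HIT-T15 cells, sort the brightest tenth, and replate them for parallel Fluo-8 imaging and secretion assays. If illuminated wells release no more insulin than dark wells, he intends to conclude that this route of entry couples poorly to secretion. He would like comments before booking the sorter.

The sort undermines that conclusion. With hBACCS2 alone, brighter HIT-T15 cells give smaller Ca²⁺ responses, and their supply of usable Orai is limiting. His gate would collect weaker responders, so unchanged insulin release could simply mean that little Ca²⁺ had entered.

The main revision is to use hBACCS2-IRES-ORAI1-IRES-mCherry. With the matching channel made from the same transcript, many cells respond at low and high expression alike.

The gate should then come from the Ca²⁺ data. At 24–36 h after transfection, he should load samples from several brightness bins with 2.5 μM Fluo-8/AM in the dark. He can stimulate and image them at 488 nm and 0.2 Hz in room-temperature Ringer's solution containing 2 mM CaCl₂, reading ΔF/F at 100 s. Cells with high resting Ca²⁺ or responses beyond the dye's range are tallied and excluded. Nonresponders remain, as they will also be present in the secretion wells.

He should book the sorter once the ORAI1 construct is ready, and measure insulin from the bin with the strongest Ca²⁺ response.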